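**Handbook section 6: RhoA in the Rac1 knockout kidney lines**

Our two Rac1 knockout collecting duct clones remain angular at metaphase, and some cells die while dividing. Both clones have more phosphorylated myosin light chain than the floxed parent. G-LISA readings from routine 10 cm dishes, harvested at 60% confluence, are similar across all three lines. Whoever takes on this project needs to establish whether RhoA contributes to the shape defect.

1. Seed three subconfluent conditions per line in unchanged serum, because crowding and starvation deplete G2 cells.
2. Arrest one in G2 with about 9 µM RO-3306 for 16–20 hours. This is the essential sample, because Rac1 loss can raise RhoA just before mitosis, and routine dishes average that rise away.
3. Give the second vehicle and the third a double 2 mM thymidine block (16–18 hours each, 8–9 hours apart). These show whether any difference depends on phase.
4. Lyse everything on ice as the blocks end. Released knockouts can reach mitosis well before controls, so waiting compares different phases. Avoid nocodazole, which holds cells in mitosis, where ours die.
5. Check DNA content, cyclin E and cyclin B1 to verify enrichment. Low phospho-histone H3 and cleaved caspase 3 argue against mitotic entry and death.
6. Compare genotypes within conditions at equal protein across three independent runs. Include total RhoA and the phosphorylated-to-total myosin ratio to distinguish abundance from signaling.
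7. Test whether 5 µM blebbistatin or Y-27632 rescues rounding without synchronization, because arrest can disturb signaling and evidence for the G2 pattern remains limited.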